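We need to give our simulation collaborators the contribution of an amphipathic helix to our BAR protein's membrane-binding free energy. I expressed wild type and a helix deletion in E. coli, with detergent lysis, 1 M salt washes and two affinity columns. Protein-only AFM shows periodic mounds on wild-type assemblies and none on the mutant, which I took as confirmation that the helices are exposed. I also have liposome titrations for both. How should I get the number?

Your images and titrations come from protein that met bacterial membranes before it ever met your liposomes. Lipid bound then can apparently persist through detergent, salt and successive columns. It would form mounds at the helices' spacing and vanish with their deletion. Your two samples may therefore differ in lipid load, so measuring that comes first.

1. Extract every batch and a buffer blank with chloroform and methanol. Look for phosphatidylethanolamine, phosphatidylglycerol, cardiolipin and your lysis detergent by thin-layer chromatography or mass spectrometry.
2. Assay phosphorus in the washed organic phase, which excludes water-soluble phosphate. Determine recovery with a lipid spike and the detection limit with standards. Calculate r = moles of phospholipid / moles of protein complex, remembering that cardiolipin contributes two phosphorus atoms.
3. Revisit your scans for mounds that fuse or spread into patches about 4–5 nm thick. Compare their volumes with the helices' expected 1.2 nm³ per kDa, allowing for tip broadening. Fixed, matching volumes and sensitive negative assays favor protein, and your existing titrations can then stand.
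4. If lipid is present, wash both immobilized proteins with CHAPS before tag cleavage. Dialyze out the detergent, then recheck r and complex integrity, since this cleanup needs validating for your protein.
5. Image again. Mounds that disappear from intact protein and come back with added lipid were very probably lipid.
6. Repeat the titrations once r is low and similar for both constructs, ideally below the number of binding sites.
7. Calculate ΔΔG = RT ln(Kd of mutant / Kd of wild type) under matched conditions, where R is the gas constant and T is absolute temperature.

Occupied sites could weaken apparent wild-type binding and shrink this number. That possibility is untested, so compare affinities before and after stripping, and send your collaborators the value from verified material along with each construct's r.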